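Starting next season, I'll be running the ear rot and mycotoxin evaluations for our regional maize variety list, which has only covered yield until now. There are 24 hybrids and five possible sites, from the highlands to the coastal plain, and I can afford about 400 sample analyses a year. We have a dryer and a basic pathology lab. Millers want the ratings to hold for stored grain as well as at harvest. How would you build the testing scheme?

I'd grow all 24 hybrids, including resistant and susceptible checks, at three sites (highland, middle and coastal) with three replicates.

- Inoculate ten ears per plot with each zone's main pathogen, typically Fusarium graminearum, F. verticillioides and Aspergillus flavus respectively, timed from each hybrid's silking.
- Score rot, dry promptly to 13%, and grind each plot's pooled grain for the matching toxin (216 analyses).
- Store subsamples of whole, viable coastal grain for four to six months under millers' conditions, with a matching set at 85% humidity, then test aflatoxin (144 analyses). If local stores get hot, hold the humid set near 35°C, because kernel resistance seen at 31°C can vanish at that heat. How often is uncertain, so check that a hybrid does well in both sets before rating it resistant in storage.
- Keep 40 analyses for duplicates and reference samples.

Score natural ear rot at the other two sites. Publish harvest and storage ratings separately, by toxin, and keep them provisional until you have two or three seasons.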